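"No glow above the blank, so all the DNA is packaged" is a tempting mistake. Packaging polymers do reduce fluorescence by keeping ethidium dye out of DNA, but some also dim the dye directly, concealing DNA that remains accessible.

"Worse walking, so more spinal damage" is another. Injured mice lacking alpha-synuclein can retain extra nerve fibres yet step poorly, probably through weak dopamine input. Both readings overlook a second route from intervention to score.

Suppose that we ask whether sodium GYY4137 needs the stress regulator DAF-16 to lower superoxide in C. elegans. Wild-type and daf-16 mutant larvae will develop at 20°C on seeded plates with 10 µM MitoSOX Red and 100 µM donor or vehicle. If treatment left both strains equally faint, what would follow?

Contact between treatment and reporter opens such a route, along which signal can fall regardless of genotype.

| Role | DNA | Mouse | Worm |
|---|---|---|---|
| Intervention | Polymer | Gene loss | Donor |
| Target | Packaging | Fibre survival | Superoxide |
| Vulnerable link | Dye brightness | Dopamine drive | Working probe |

We might therefore declare DAF-16 unnecessary when neither strain had been properly stained.

Remember that 100 µM GYY4137 can quench 10 µM MitoSOX on a shared plate, imitating superoxide suppression. Support is qualitative, and the reaction is unidentified. Matched blanks improve the DNA assay, but subtraction cannot supply a worm with missing probe.

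Test the mixture against dye plus vehicle without worms, on plates and in buffer with a superoxide source. Then pilot dye-free treatment of both strains, followed by three M9 washes and staining on identical donor-free 10 µM MitoSOX plates.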